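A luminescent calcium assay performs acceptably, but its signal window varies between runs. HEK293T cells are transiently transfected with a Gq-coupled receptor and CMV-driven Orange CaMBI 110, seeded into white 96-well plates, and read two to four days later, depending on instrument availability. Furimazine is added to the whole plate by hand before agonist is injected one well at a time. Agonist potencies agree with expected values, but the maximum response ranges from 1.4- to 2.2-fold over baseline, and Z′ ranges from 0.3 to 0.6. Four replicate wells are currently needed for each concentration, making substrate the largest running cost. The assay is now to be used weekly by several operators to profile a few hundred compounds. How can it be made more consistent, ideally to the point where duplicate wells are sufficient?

Standardize expression time and substrate timing first. With potencies correct, the likeliest problem is that receptor and sensor levels change between days two and four. Excess CaMBI can also buffer calcium or aggregate, shrinking the window.

Run one pilot with the current, threefold lower and tenfold lower sensor DNA, holding receptor and total DNA constant. Read at 24 and 48 hours, and choose the best Z′ among conditions with smooth cytoplasmic fluorescence. Include ionomycin wells: a steady ionomycin response with a variable agonist response points to receptor expression. Then freeze a large transfected batch in single-use vials, seeding about 40,000 cells per well at a fixed interval before your reader booking. A modestly expressing stable clone is better if profiling will last months.

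Furimazine signal also decays while wells wait, which shows up as drift with read order. Add freshly diluted substrate at a fixed interval, such as five minutes before each read, by second injector or row by row. Keep temperature constant, normalize each well to its own baseline, and spread vehicle and maximal agonist controls across the plate.

Move to duplicates once Z′ stays above 0.5 over three runs with different operators, then try half-area plates to save more substrate. If the window is steady but small, test the lower-affinity CaMBI 300, since 110 is already partly saturated at resting calcium.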